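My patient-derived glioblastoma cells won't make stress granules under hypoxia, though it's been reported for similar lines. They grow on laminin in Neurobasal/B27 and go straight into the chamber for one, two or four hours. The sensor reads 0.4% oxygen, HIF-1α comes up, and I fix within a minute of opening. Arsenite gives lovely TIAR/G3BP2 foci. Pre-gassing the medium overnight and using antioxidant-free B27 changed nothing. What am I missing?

My first suspect is the sodium pyruvate in Neurobasal (about 0.23 mM). It can prevent hypoxic granules, and neither pre-gassing nor antioxidant-free B27 removes it. Your arsenite result shows that assembly and staining work, but not that the medium permits a hypoxic response. I'd consider these causes, in order.

1. The medium is too protective. An hour before hypoxia, rinse and switch to serum-free, high-glucose DMEM with glutamine and no pyruvate. One or two hours of hypoxia can then be enough. If not, glycolytic cells may be coping on the 25 mM glucose, so try glucose-free, pyruvate-free Neurobasal-A with 0 to 1 mM glucose added back. Check the published methods for medium changes, starvation or dense cultures, too.
2. The exposure is too short or mild. HIF-1α stabilises at much milder oxygen levels than granules require. Extend to 8, 16 and 24 hours, and try 0.1% oxygen if you can. Keep pre-gassing, and leave spare plasticware in the chamber overnight, since polystyrene releases oxygen.
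3. Your line responds differently. Hypoxia can suppress translation through mTOR inhibition without producing obvious granules, and patient lines vary considerably.

Pyruvate sensitivity may vary by line, so first compare your usual medium, pyruvate-free DMEM and that DMEM plus 1 mM pyruvate, in air and hypoxia. The add-back separates pyruvate's effect from supplement withdrawal.

If that gives no granules, compare normal and low glucose without pyruvate, in air and hypoxia, at 4 and 24 hours. The low-glucose air control matters because starvation alone can induce granules. Stain as usual, check viability, and blot parallel wells for phospho-eIF2α and total eIF2α, with arsenite as the positive control. Give those wells a ten-minute puromycin pulse (10 µg/mL, pre-gassed) to measure translation, but keep it off the imaging coverslips because it promotes granules.

If translation holds up and phospho-eIF2α stays flat, the stress is too mild, so go deeper or longer. If translation falls without eIF2α phosphorylation, look for 4E-BP1 dephosphorylation. If phospho-eIF2α rises strongly and translation falls without granules, add arsenite during hypoxia to see whether assembly is being suppressed. Should foci appear, confirm that cycloheximide (50 µg/mL for the last 30 to 60 minutes) disperses them.

If everything stays negative, run a published line alongside yours under its reported conditions. Granules in that line alone would point to a real biological difference worth reporting.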